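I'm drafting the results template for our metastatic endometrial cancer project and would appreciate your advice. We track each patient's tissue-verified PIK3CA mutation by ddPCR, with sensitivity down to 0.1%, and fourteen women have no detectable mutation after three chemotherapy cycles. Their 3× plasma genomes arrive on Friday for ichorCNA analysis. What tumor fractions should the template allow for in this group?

The usual calculation doubles 0.1% and predicts under 0.2%, but it lets one locus speak for the whole genome. Mutation-negative plasma can carry considerable tumor signal, so allow for tens of percent.

Before filling anything in, locate your pipeline's floor using healthy controls outside the reference panel and independently verified low-burden patient draws. ichorCNA sometimes sticks near 5%, though it often goes below 3%. Mark floor-level results unquantifiable, and never equate zero with clearance. Treat results far above the floor as potentially real, then check them against each woman's tumor profile.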